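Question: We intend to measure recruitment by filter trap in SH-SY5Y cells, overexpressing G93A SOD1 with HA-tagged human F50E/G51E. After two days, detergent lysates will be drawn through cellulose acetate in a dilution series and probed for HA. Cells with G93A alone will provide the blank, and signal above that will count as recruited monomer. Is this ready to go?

Best answer: People will ask about membrane saturation, but your dilution series will reveal it. The gap is that your reporter has a disrupted interface and is never examined by itself. A protein altered in that way may form insoluble material independently, and a filter cannot tell how it arose. Your blank contains no HA, so every such particle would inflate recruitment.

There are grounds for suspicion. Untagged F50E/G51E, nearly native as pure protein, pellets much like the ALS mutant A4V after 48 hours in HEK293FT cells, for reasons not yet settled. Your tag, cells and filter may behave differently.

Find out by running HA-monomer alone beside similarly tagged wild type and A4V, matching expression, timing and detergent, and normalizing to input. Don't substitute fluorescence images, in which this monomer looks harmlessly diffuse. Keep your readout only if its retention is close to wild type. Otherwise, compare with and without G93A at 24 and 48 hours, and seek independent evidence of association.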